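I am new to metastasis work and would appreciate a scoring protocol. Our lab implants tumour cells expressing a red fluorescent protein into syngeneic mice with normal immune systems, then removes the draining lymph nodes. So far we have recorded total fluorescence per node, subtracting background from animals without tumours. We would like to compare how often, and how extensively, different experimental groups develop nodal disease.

Build your protocol around separating tumour cells from cells that have merely acquired their protein. The most misleading are follicular dendritic cells (FDCs), which retain reporter in B-cell follicles regardless of spread. They can dominate the fluorescence and make different groups look alike. Your background animals have no reporter to deposit, so subtraction does not help. Neither does requiring CD45-negative clusters, since FDCs meet that description.

1. **Match the primaries.** Take nodes when tumours reach the same size, and log tumour weight and elapsed days. A common end date mixes growth with dissemination.
2. **Sample in depth.** Cryosection fixed nodes at a minimum of three separated levels, and all the way through when small foci matter.
3. **Map the node.** Label FDCs with CD21/35 and follicles with IgD, alongside DAPI and the reporter's own fluorescence. On the next sections, label sinus macrophages with CD169 and lymphatics with LYVE-1.
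4. **Exclude acquired signal.** Mask net-like fluorescence that coincides with bright CD21/35, plus granules within macrophages. Your comparison depends most on this step.
5. **Confirm tumour cells blind.** Require an intact cell, a nucleus, reporter throughout the cytoplasm and none of those markers. Settle cases near follicles by confocal z-stack. Do not reject podoplanin-positive cells, as metastases can gain that marker.
6. **Report both outcomes.** For incidence, apply a predefined positivity cutoff to each mouse. For extent, use 100 × summed confirmed tumour area / summed node area.
7. **Audit the calls.** Quantify the masked FDC signal to learn how far it would have inflated scores, and review positives confined to follicles.

The supporting evidence is limited to tdTomato in one mammary carcinoma model, and ideal section spacing has not been established. Other foreign reporters may act similarly. You can check yours by staining nodes from mice bearing a labelled line that rarely metastasises.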